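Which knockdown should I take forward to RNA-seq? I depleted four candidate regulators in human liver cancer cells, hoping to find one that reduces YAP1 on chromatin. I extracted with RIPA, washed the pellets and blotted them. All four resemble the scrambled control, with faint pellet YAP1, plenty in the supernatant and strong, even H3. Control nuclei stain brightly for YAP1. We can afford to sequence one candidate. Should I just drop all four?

Don't choose yet. RIPA can strip YAP1 while leaving H3, hiding differences between knockdowns. Ordinary fractionation suits localization, but your ranking needs crosslinking.

Give rinsed, intact cells 1 mM DSP in PBS for 30 minutes at room temperature. Quench with Tris, lyse with 6 M guanidine, spin, and rinse the pellet five times with PBS. Sonicate in LDS buffer with DTT, heat at 70°C for 10 minutes, and blot.

Washout varies between labs, so include DSP-free samples, confirm actin depletion and compare with staining. Then pick the candidate that reproducibly lowers pellet YAP1.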